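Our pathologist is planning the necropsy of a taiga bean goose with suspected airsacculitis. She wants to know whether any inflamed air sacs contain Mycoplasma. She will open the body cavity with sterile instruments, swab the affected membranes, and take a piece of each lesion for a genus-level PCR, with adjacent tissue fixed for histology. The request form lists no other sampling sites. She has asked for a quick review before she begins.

Sample the lesions themselves, exactly as proposed, and do it before handling the gut so that its contents cannot contaminate them.

Respiratory sampling does mislead when the aim is to find carriers among apparently healthy, hunted taiga bean or greater white-fronted geese. In those birds, throat swabs miss nearly all the carriers that cloacal swabs reveal, and a survey needs the cloaca.

This request, however, concerns what is in a particular diseased tissue. A positive cloacal swab would show that the goose carried Mycoplasma, as many healthy geese do, without placing the organism in the air sacs. A negative one would not exclude it from them. Neither result would answer her question.

She should run the usual extraction blank and positive control, check the tissue extracts for inhibition, and report Mycoplasma DNA as detected or not detected in the lesions. Histology will help her judge what part any organism found there played in the inflammation. The plan is approved with the air sacs as the sampling site.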